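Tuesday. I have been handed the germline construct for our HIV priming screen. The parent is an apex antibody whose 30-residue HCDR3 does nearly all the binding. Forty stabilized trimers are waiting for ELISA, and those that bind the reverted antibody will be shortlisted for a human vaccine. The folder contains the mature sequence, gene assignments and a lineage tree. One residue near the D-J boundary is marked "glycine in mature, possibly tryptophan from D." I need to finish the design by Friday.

My first impulse is to read the answer off the root of the tree. But what is this construct for? It stands in for the cells we hope to prime in many people, and the tree describes a single rearrangement in a single person. Other people's junctions are trimmed and filled independently, with differing amounts of J, so their commonest residue might be a third one altogether. Nor can I call glycine the cautious option. If it helps binding, I could shortlist trimers that typical precursors would ignore.

So I need deep heavy-chain data from several HIV-unexposed donors. These precursors may occur less than once per million sequences, which means I should look for hundreds of millions of sequences or more.

I will first revert whatever is clearly templated in D and J. Then I will turn the stretch from the D motif to the J-encoded end of the loop into an amino acid query, anchored at that end and with its spacing intact. The glycine position becomes a wildcard. Mutated D positions can match either their germline or mature residue, and the V-D junction can be anything. I will start with loops of 30 residues and widen the range if matches are few.

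Raw reads would let one big clone outvote everyone, so each clonotype gets one vote per donor. I will tabulate all twenty residues, with frequency equal to votes for that residue divided by all votes. The top one goes into the construct. I am committing to that now, before any ELISA, because I may be tempted to retreat if the signals vanish.

Does the winner recur in unrelated clonotypes and different people? Does it hold whichever donor I omit? I will check both, and write "uncertain" if the numbers are small or close.

My handover should say that this rule has thin evidence behind it and no demonstrated benefit for human priming. The construct is still just one junction, possibly with mature residues elsewhere, so shortlisted trimers must later face a panel of natural junctions.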